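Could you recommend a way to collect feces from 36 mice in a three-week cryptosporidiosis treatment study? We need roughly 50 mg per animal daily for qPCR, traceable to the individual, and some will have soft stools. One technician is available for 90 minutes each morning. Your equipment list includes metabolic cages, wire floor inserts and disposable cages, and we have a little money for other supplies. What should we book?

Book twelve disposable cages and use them without bedding for three rounds of 15 to 20 minutes, one mouse per cage. Two to four fresh pellets usually provide 50 mg. Buy smooth plastic liners and change them between mice, so soft stool can be scraped up without carryover. Better still, buy 36 ventilated plastic tubs and dedicate one to each mouse.

Prelabel and preweigh tubes, use a fresh disposable spatula per animal, and weigh and freeze afterward. Start sick mice first, giving them longer, and collect promptly to avoid urine.

Skip metabolic cages and wire floors, which add stress and cleaning and lose soft stool on the mesh. Mark the mice and return them to their groups after collection, since housing dexamethasone-treated mice singly can weaken infection and obscure a treatment effect.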